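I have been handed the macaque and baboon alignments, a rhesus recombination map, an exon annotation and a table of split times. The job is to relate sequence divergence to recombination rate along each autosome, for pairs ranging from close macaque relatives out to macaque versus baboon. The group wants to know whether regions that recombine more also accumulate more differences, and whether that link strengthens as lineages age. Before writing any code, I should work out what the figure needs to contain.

My first instinct is one covariance per chromosome per pair. But on at least one great ape chromosome, that number is positive and rises with split time, while in the middle half it is negative and falls. The ends recombine more and diverge faster, which hides the interior pattern. Labs have had mixed results with this, and monkeys may behave differently, so I need to test it here.

My steps for each chromosome are these.

1. I will cut it into 1 Mb windows and record recombination rate, exon density and each pair's dXY, the mean differences per site between populations. FST is not a substitute.
2. For each pair, I will compute the covariance of divergence d and recombination r over n windows as Σ(d − mean d)(r − mean r)/(n − 1).
3. I will repeat that, with fresh means, for windows between 25% and 75% of the chromosome's length. This step matters most because it could change the sign.
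4. I will plot both sets against split time and fit two slopes. Correlation alone would be noisier for the young macaque pairs.
5. I will make matching plots for exon density. On the ape chromosome, that covariance declines with or without the ends.
6. I will resample blocks of neighbouring windows and refit to get slope intervals, since a few odd windows could drive a trend. Every pair gets the same draw. They share windows and branches, so I cannot count them as replicates.
7. I will rerun with the central 40% and 60%, provided both exclude the ends.

I will claim a reversal only if the interior interval stays below zero and the full-length interval is above it. An interval covering zero is inconclusive, and a negative slope alone will not show selection. The group will get two panels per chromosome, with the slopes side by side.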